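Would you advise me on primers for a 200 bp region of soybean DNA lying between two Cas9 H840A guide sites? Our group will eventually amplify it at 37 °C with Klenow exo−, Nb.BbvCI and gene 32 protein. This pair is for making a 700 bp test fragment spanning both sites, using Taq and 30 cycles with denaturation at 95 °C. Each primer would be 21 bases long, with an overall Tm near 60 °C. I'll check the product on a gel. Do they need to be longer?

Your primers are long enough. Extra length matters when Cas9 nickases start the 37 °C strand displacement reaction. There, each primer needs a 3′ overhang beyond the exposed flap with its own Tm above 50 °C, or exponential amplification fails.

This pair will be used with Taq and a 95 °C step in every cycle, which is ordinary PCR. The strands separate completely and all 21 bases can anneal. There is no flap to reach past, and the Tm of the whole target-binding sequence is the right measure. Guide sites inside the product have no bearing on that.

Check both primers for unique matches in the soybean genome, paying attention to duplicated genes, and screen them for hairpins and complementary 3′ ends. Start with annealing at about 55 °C and extension for 45 seconds at 72 °C, and include a water blank. Order the 21-base pair, run the PCR, and purify the 700 bp band as your test fragment.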